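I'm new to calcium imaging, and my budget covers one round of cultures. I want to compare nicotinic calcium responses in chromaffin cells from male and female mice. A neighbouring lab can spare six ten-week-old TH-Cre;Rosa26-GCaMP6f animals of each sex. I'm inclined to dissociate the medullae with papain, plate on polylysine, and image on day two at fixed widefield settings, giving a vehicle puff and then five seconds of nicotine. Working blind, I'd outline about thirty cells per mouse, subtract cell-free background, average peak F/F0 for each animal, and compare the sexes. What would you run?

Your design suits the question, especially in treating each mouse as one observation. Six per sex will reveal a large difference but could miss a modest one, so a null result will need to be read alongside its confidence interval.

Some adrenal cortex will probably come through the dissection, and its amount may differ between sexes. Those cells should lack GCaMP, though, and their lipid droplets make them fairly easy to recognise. Would two chromaffin cells with the same calcium rise give the same F/F0 if one held much less indicator? They would only if nearly all their resting light came from GCaMP. Cellular autofluorescence survives your background subtraction, so it could inflate the denominator and shrink the ratio in a faint cell.

The genotype suggests uniform labelling, and it took an experiment to indicate otherwise. TH-Cre cultures can contain a sizeable minority of very dim cells whose ratios are several times smaller, although their responses rise and decay normally. That observation is limited and its explanation untested, so check it in your own recordings.

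Keep the design, but save every cell's baseline brightness and plot amplitude against it before unblinding. If dim, low-ratio cells with ordinary kinetics appear, divide the cells by a common brightness threshold. Report how many of each kind every mouse supplied, and compare males with females separately for bright and dim cells. A pooled average could mistake uneven labelling for weaker calcium entry.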